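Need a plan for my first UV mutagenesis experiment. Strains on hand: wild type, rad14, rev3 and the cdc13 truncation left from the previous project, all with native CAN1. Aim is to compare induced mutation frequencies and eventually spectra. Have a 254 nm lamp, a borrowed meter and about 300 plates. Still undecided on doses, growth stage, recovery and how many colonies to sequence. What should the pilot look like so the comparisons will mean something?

I'd use about half the plates to find doses giving 10 to 80% survival, saving the rest for a replicated comparison.

1. Grow cultures for two to three days from small, single-colony inocula. Stationary cells minimize cell-cycle differences, though log phase is better if replication is your question. Use 23°C throughout, even if the truncation grows normally at 30°C. Native CAN1 is only about 33 kb from a telomere, and partial uncapping can leave it single-stranded and hypermutable in a minority of cells, inflating frequencies and skewing spectra.

2. Warm the lamp for 15 minutes, shield eyes and skin, and check that the meter reads 254 nm. Fix positions giving about 0.1 and 1 J/m² per second (10 and 100 µW/cm²).

3. Irradiate 10 mL of washed cells at 10⁷ per mL in water, stirring in an uncovered dish. Try 0, 2, 10, 30 and 60 J/m² for wild type and cdc13, 0, 0.5, 1, 2 and 4 for rad14, and 0, 2, 5, 10 and 20 for rev3. Work under yellow light and incubate in darkness to prevent photoreactivation.

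4. Immediately plate three dilutions on arginine dropout medium for survival, and 10⁷ cells on each of two plates also containing 60 mg/L canavanine. That takes 100 plates. Count after three to five days.

5. At zero and one middle dose, also try four hours in YPD before plating, with fresh viable counts, since residual permease can kill new mutants. If frequencies rise appreciably, adopt recovery throughout.

6. Repeat with at least three independent cultures at zero and two doses. Calculate mutants per survivor, subtract the unirradiated frequency, and compare at both equal dose and similar survival. Expect more mutations per unit dose in rad14 and little induction in rev3. If cdc13 exceeds wild type, retest both with CAN1 moved well over 90 kb from any telomere before calling the effect genome-wide.

For spectra, start with 20 mutants per strain from several cultures, ideally induced tenfold above background. Eventually, 50 to 100 each, plus unirradiated controls, will reveal large differences, though many rev3 mutants will be spontaneous. Freeze spares now, and record the lamp positions before returning the meter.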